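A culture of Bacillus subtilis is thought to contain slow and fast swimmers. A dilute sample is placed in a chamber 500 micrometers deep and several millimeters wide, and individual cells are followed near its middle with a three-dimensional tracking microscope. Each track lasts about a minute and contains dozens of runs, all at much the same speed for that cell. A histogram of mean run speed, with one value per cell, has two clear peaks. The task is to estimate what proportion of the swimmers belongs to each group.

Before treating two peaks as two kinds of cell, consider whether one cell could contribute to either peak depending on when it was watched. This happens in cell-sized traps, where a capable swimmer can alternate between vigorous motion and long slow spells, possibly because the walls hinder flagellar bundling. A single score per recording then overcounts slow cells, and each trace must be examined in short windows.

These cells swim far from any wall, and each keeps its speed from run to run. Its mean describes it fairly, so an ordinary mixture fit is appropriate.

1. Keep one mean run speed, v, for each cell, so that longer tracks carry no extra weight.

2. Fit p(v) = w N(v; μ₁, σ₁) + (1 − w) N(v; μ₂, σ₂) to the unbinned values by maximum likelihood. Here N is the Gaussian density, and μ₁ is the lower mean. Try several starting values and keep the fit with the highest likelihood, rejecting any in which a component collapses onto one point.

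3. Draw the fitted curve over the histogram and confirm that it follows both peaks and the valley between them.

4. Report w as the slow fraction and 1 − w as the fast fraction, together with the mean and standard deviation of each component. If individual cells need labels, divide them at the speed between the peaks where the weighted densities are equal.

5. Repeat the measurement with independent cultures. Resample cultures, then cells within them, and refit each time. The middle 95 percent of the resulting weights gives a confidence interval.

State the medium, temperature and track duration alongside the result. The weights describe the swimmers under those conditions and over that period, and they need no correction for temporary slow spells.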